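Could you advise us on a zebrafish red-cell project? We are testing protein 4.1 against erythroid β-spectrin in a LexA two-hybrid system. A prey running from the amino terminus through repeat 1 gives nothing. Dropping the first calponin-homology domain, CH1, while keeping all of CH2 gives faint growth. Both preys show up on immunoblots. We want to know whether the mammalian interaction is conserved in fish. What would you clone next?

Move the start of your shorter prey past the first helix of CH2, locating it by alignment with mammalian βI-spectrin. Leave the other end alone. Both existing preys retain this helix, which restrains protein 4.1R binding in the mammalian protein, so your faint signal says little about conservation. Plate the new prey beside its intact-CH2 counterpart on 0, 1, 2, 5, 10, 50, 100 and 200 mM 3-aminotriazole. Much greater tolerance would support a masked interaction. Because partial domains can be sticky, check bait point mutants and a similarly trimmed paralogue before concluding that it is specific.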